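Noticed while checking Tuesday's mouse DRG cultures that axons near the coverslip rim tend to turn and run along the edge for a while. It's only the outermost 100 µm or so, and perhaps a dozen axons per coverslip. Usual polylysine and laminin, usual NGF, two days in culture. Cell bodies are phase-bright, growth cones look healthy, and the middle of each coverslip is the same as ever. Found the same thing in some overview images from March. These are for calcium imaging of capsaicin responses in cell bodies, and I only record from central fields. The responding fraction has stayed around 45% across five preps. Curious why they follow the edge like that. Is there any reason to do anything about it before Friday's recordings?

No, there's nothing to change before Friday. You have healthy neurons, normal central fields and a steady 45% responding across five preps, and the March images show that this isn't new.

The likeliest explanation is ordinary contact guidance. A growth cone that reaches the rim runs out of coated surface ahead, so the filopodia that grip to either side win and it turns along the boundary. The cut glass also provides tiny ridges, which DRG axons readily follow. Polylysine and laminin may contribute by depositing a little more heavily at the perimeter, especially if you coat with a drop or let the polylysine dry, making a slightly more attractive track.

If you're curious which it is, look at a spare coverslip under phase contrast. Axons hugging the physical edge suggest geometry, whereas a smooth arc set in from it suggests the boundary of the coating drop. Laminin immunostaining would show any ring, but that's purely for interest.

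A dozen axons turning at the rim shouldn't affect capsaicin responses in cell bodies millimetres away, so keep the same coating and record from central fields as planned. If you ever measure axon length or direction in these cultures, just exclude the outer few hundred micrometres.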